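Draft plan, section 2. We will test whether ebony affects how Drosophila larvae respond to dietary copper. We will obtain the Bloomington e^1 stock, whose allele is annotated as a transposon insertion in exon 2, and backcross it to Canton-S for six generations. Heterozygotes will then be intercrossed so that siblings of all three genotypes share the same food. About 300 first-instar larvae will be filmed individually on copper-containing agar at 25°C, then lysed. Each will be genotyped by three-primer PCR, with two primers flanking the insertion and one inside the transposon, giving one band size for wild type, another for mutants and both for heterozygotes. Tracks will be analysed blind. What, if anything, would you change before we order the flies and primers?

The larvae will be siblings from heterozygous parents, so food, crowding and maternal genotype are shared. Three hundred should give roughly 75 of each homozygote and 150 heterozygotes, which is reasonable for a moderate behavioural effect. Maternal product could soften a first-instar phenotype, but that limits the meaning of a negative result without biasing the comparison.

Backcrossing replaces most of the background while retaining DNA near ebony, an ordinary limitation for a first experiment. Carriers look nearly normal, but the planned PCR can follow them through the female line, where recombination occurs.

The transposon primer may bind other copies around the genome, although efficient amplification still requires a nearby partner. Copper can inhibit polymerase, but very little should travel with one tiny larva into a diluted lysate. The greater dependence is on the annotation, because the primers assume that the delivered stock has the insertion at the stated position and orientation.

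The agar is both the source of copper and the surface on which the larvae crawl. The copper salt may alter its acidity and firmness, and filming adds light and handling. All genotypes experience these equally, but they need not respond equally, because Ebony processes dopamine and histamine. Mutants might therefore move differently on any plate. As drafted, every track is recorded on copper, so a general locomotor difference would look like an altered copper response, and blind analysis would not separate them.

A copper-free group would solve that, but only if the genotype calls are true, so the annotation needs settling first. Suppose the mutant chromosome has no insertion between the flanking primers. Mutants and heterozygotes would then both read as wild type, miscalling about three quarters of the larvae, with no adults left to score by colour.

Nothing in the draft can tell me whether that will happen. Limited experimental evidence on e^1 indicates that the annotated region can amplify at normal size even in dark homozygotes. Labs have had mixed results, so this may not apply to every stock, but one PCR on mutant adults would show it. By contrast, e^11 has a deletion of roughly 500 bp that ordinary PCR can resolve.

I would replace e^1 with e^11 and order primers on either side of that deletion, expecting a long band for wild type, a short band for mutants and both for heterozygotes. Verify the size difference in the delivered stock and Canton-S before making any crosses. I would also film siblings on matched copper-free agar. I am fairly confident in this genotyping scheme, although whether ebony alters the copper response remains open.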